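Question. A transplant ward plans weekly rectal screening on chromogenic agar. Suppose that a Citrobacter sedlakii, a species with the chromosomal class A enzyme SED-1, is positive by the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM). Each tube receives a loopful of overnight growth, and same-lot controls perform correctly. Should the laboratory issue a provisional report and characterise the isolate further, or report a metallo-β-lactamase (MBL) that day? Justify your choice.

Model answer. Weak meropenem disks could produce small zones, but the satisfactory controls exclude a bad lot.

More important is that both tests infer an enzyme's properties from the behaviour of a dense living population. When cells are plentiful, a marginal side reaction can consume all the substrate. When an inhibitor then prevents that consumption, it may have acted on either the enzyme or the cells that make it.

The mCIM uses about 500 times the cell density of broth microdilution, probably enough for SED-1 to exhaust a disk in some isolates. Growth on screening agar doesn't establish resistance, and susceptible cells may be suppressed by EDTA plus meropenem. An isolate with only a serine enzyme can thus gain the 5 mm that defines a positive eCIM, and the patient would be wrongly labelled an MBL carrier. How often this happens is unknown.

The provisional report is better. Record the zones, state that carbapenemase and enzyme class are unconfirmed, and maintain precautions. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms the usual reading. Low MICs with negative PCR only suggest a false positive, since producers of the MBL IMP-27 can look similar. Before dismissing the result or lifting precautions, either sequence the isolate or complete inhibitor testing, repeating the mCIM with imipenem and imipenem-relebactam beside serine and MBL controls. Zone recovery with relebactam supports a serine enzyme.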